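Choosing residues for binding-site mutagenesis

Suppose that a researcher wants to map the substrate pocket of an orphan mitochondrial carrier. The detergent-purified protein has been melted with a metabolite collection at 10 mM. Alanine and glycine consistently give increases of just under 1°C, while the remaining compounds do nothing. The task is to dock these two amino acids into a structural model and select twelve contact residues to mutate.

Glycine and alanine at only 10 mM can raise the melting temperature (Tm) of a mitochondrial carrier by about 0.5–1°C regardless of what it transports. Such an effect repeats well, can be shared by similar molecules, and can lead the ranking when the true substrate is missing. Docking will generate poses anyway, so the mutants could be designed around an irrelevant ligand.

Before selecting residues, obtain several carriers with unrelated substrates, such as those for phosphate, dicarboxylates and ADP/ATP. Melt these and the orphan with each hit at 10 and 50 mM in matched buffer, detergent and lipid. For every protein, calculate ΔTm = Tm(with compound) − Tm(without compound), estimating error from independent preparations. Compare proteins at each concentration, since nonspecific effects can also increase with dose.

A compound that stabilizes only the orphan, or stabilizes it far more, merits a liposome transport assay and then mutagenesis. Similar shifts across proteins mean that the mutants should wait for a broader screen. Evidence for this background comes from few carriers, so measure its size under your own conditions.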